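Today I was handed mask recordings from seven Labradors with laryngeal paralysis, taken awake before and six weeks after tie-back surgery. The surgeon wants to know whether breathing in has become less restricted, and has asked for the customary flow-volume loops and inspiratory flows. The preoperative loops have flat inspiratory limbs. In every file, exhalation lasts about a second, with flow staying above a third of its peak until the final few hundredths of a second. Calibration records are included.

Before using volume as my axis, I should consider whether it would conceal anything. It would if these dogs spent much of expiration moving hardly any air, as can happen after the initial burst in severe bronchomalacia. I would then need to measure that stretch against time. Here, though, substantial flow continues virtually until inspiration, so the loops represent the breaths well. I will do the analysis as requested.

I will verify the calibration and zero, then take five to ten even breaths from each session, avoiding panting, swallowing and leaks. From each I need tidal volume, peak inspiratory flow, inspiratory flow at mid-volume, and the ratio of expiratory to inspiratory flow at mid-volume. I will compare session medians within each dog and overlay the loops on identical axes.

If the restriction has eased, I expect a rounder inspiratory limb, higher inspiratory flows and a lower ratio. I will also list breathing rates, because a dog that was more excited at one visit could have higher flows for that reason alone.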